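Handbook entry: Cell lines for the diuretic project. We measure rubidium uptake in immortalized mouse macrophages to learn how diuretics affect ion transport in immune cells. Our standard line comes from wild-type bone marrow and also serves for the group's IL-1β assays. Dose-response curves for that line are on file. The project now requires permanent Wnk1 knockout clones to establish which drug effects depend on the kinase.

The choice of parent matters most. Our standard line will probably yield only wild-type and heterozygous clones. WNK1 helps restore lost chloride and potassium, and without it, ion loss promotes NLRP3 inflammasome activation. Nulls probably die by pyroptosis, even if you clone early and keep slow growers.

1. Decide whether the assay needs the inflammasome. Rubidium uptake ordinarily does not.
2. Obtain a parent lacking NLRP3, ASC or caspase-1, which closes the suspected route to death. Alternatively, knock out one of these first and confirm that LPS plus nigericin no longer releases IL-1β. Removing RIPK1 is no substitute.
3. Deliver lentiviral Cas9-GFP with guides against Wnk1 exon 1. Sort fluorescent cells to enrich for editing, then isolate single clones.
4. Screen 30–40 clones, expecting roughly one in five to be null. At null frequency p, the chance of at least one among n clones is 1 − (1 − p)^n. Revise p after your first screen.
5. Verify loss by sequencing and immunoblotting. Use a gradient gel and overnight cold transfer, because WNK1 is large. Reject heterozygotes, which retain WNK1 function.
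6. Compare nulls with control clones from the same deficient parent, so that background differences are not attributed to WNK1.
7. Monitor LDH release or propidium iodide uptake during assays, because dying cells swell and leak ions.
8. If a follow-up needs the inflammasome, immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2, and expand them before deletion. Add 4-hydroxytamoxifen for 48 hours, titrating by immunoblot, and assay promptly beside treated controls. The nulls then never have to survive cloning. Primary macrophages from homozygous floxed LysM-Cre mice also work.

The evidence for this barrier is limited, and death during cloning is inferred. Primary nulls are viable, so it may apply only to immortalized cells or long culture. Record genotype frequencies for each parent to check it here.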